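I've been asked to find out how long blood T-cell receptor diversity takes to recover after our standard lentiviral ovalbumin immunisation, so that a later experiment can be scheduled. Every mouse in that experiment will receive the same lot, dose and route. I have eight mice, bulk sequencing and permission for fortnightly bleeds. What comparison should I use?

Baseline is the obvious reference, though it lacks both cargo and carrier. That makes me pause, because cargo then tends to collect credit for the carrier's work. Empty vector can reduce diversity about tenfold, much as vaccine does, even with ELISPOT favouring the antigen. To blame ovalbumin, I'd need to sequence empty-vector controls.

But the error requires an attribution, and I'm making none. The later mice get the complete preparation, so the wait is the same whichever ingredient narrows their repertoires. Subtracting the vector's effect would remove part of what I need to measure.

I'll sequence each mouse before immunisation and fortnightly afterwards, downsample to equal depth, and report when, or whether, diversity returns to the baseline range.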